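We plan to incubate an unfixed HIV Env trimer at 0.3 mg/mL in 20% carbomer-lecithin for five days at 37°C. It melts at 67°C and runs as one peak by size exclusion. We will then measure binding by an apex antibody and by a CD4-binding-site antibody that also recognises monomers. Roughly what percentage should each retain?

Simple heat denaturation is unlikely, as you will be thirty degrees below the melting point.

However, that figure describes the protein alone, and you are leaving it for days with other ingredients. In a mixture, change may continue past the stage you hoped to catch. When yeast membranes attach the fatty acid ricinoleate to coenzyme A, their other enzymes promptly split the product, so hardly any is there to collect.

You might similarly hope to catch opened trimers, with the apex gone and the other site intact. Predicting tens of percent on that basis would probably overestimate both signals and leave you blaming the assay.

Expect background for both. This adjuvant can remove all detectable binding to unfixed, thermostable Env by day three at 37°C, although saponin complexes leave about half at day seven. The two sites disappear together, which suggests general degradation, but the mechanism is unknown and few trimers have been examined. Add readings at 0, 2, 6, 12, 24, 48 and 72 hours, each relative to untreated starting protein, and check on native gels for a band that smears and vanishes.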